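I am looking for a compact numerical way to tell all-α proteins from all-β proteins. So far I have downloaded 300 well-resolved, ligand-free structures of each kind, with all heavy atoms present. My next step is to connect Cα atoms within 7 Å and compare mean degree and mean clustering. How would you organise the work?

Make the linking distance your first experiment, because 7 Å hides a difference that both averages can reveal. Try 5.0–8.5 Å, using 0.1 Å increments up to 6 Å and including sequence neighbours. Train a two-predictor logistic regression at every setting, pick the best, then score it on unseen families.

Expect success only around 5.5 Å, since 5.0 Å strips away nearly everything except the chain. For more tolerance, connect only consecutive residues and chemical partners: hydrogen bonds (3.8 Å, tuned first), hydrophobic contacts (5.0 Å), salt bridges (6.0 Å) and disulfides (2.2 Å).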